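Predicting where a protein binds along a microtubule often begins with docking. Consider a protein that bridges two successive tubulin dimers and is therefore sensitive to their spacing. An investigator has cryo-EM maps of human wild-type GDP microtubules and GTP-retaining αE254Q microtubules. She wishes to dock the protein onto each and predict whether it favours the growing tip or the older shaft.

Such maps arise by averaging subunits whose packing reflects the mutation as well as the nucleotide. Pure αE254Q, which curves and both grows and nucleates abnormally fast, displays about half the expansion of the best cap mimic. Docking onto it may therefore miss a real preference. Build the template from approximately 20% αE254Q and 80% αE254N instead. Adjust the composition to reproduce wild-type elongation speed, then verify nucleation, stiffness and protofilament number separately. Dock onto the undecorated mixed lattice, remembering that the prediction still rests on a mimic.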